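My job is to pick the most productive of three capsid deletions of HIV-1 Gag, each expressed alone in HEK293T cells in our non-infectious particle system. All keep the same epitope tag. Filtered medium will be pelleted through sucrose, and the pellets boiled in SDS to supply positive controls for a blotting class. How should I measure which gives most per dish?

A pellet pools everything that sediments, so treating it as one kind of structure can overstate that structure. An assembly-defective Gag mutant can give a heavy band with no recognizable particles, probably because it is shed on membranes. If I were claiming that a domain was dispensable for assembly, I'd need electron microscopy.

That may well happen with these deletions, but everything is going into hot SDS. Gag from a membrane fragment makes as good a control as Gag from a shell, so the total is exactly what I want. I'll blot equal fractions of each pellet for the tag, stay within the linear range, and take the construct giving the most pelletable Gag per dish.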